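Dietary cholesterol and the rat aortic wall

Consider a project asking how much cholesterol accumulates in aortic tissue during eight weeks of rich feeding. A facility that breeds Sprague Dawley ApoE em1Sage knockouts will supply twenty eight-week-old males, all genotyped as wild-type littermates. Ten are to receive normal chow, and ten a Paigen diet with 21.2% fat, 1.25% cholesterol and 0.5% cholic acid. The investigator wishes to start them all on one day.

The deciding detail is the genotype. Although these rats come from a knockout colony, they carry two working copies of the gene for ApoE, a protein that removes lipids from the blood.

That matters because the same feed causes sudden death within about two weeks in young male Sprague Dawley ApoE em1Sage knockouts, and within three in males carrying only the defective human variant ApoE2. Experience is not uniform across laboratories, so anyone feeding it to those genotypes should first confirm survival from matching local records or a small monitored pilot.

Those deaths, however, require the diet together with missing or defective ApoE. Whichever ingredient is to blame, the second condition is absent here, and wild-type Sprague Dawley males live through four months on this recipe, twice the planned period.

The investigator therefore needs no survival pilot. She should assign the twenty rats to their diets at random, start them together with routine welfare monitoring, and collect the aortas after eight weeks.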